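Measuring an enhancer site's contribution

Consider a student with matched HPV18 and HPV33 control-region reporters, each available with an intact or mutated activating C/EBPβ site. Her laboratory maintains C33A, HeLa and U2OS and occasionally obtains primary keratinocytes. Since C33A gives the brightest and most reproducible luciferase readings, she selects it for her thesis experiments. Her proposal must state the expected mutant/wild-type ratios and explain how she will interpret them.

A quick experiment would probably give ratios near 1 and suggest, wrongly, that the sites do nothing. A site contributes only when the cell provides the appropriate factor isoform and coactivators. Mutations that are nearly silent in C33A can reduce activity about fourfold in HeLa and by up to that much in keratinocytes or U2OS. C33A's shortage of the SWI/SNF ATPases BRM and BRG1 is a plausible but untested cause.

The student should therefore qualify the host before naming an effect size. She should check both ATPases and the balance of activating LAP to inhibitory LIP, then pilot her constructs in C33A beside HeLa, with a known activating-site mutant as the control. LAP overexpression cannot replace that control, since it stimulates the promoter even in C33A, possibly indirectly. If her mutation abolishes binding in vitro and lowers activity only in responsive cells, the site's function depends on cell type.

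These expectations rest on limited transient-reporter evidence, and other laboratories report mixed outcomes. Confirm them in your own stocks before fixing replicate numbers.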